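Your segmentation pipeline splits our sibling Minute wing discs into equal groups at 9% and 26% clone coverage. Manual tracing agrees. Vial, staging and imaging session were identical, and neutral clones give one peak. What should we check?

Check sex first: the 9% group is probably male and the 26% group female. Minute clones tend to cover much less of the pouch in males while neutral clones are unaffected, which fits your single neutral peak. Another chromosome inherited by half the larvae could also give equal groups, whereas measurement and induction are unlikely causes. I'd look in this order:

- Sex larvae by their gonads, which are much larger in males, and mount them separately. If coverage follows sex, use one sex or analyse each separately, with same-sex controls in every heat shock batch. X-linked hs-FLP dosage is an unlikely cause, but an autosomal hs-FLP will test it, and a reciprocal cross can check for other X-linked transgenes or modifiers.
- A balancer or transgene may be segregating. Write out every progeny class, including those you thought you had excluded. If your clones depend on an inherited Minute allele, larvae receiving the balancer instead could make noncompeting clones, and a neutral peak near 26% would support that. A parent heterozygous for a UAS construct would also split the brood. Select with Tb or a fluorescent balancer, since Cy and Sb can't be scored in larvae.
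- One stock may carry an unmarked suppressor. Losing just one copy of Xrp1, for example, strongly protects Minute cells. Set up six to ten single-pair crosses and look, within one sex, for families that are all low, all high or split. If they differ, outcross or rebuild the stock.

The quickest test is one repeat with about 30 larvae, recording sex and markers, imaging one disc per animal and keeping each carcass for PCR. Stain for Dcp-1, since reduced border death in the high group would indicate weakened or absent competition. If sex is responsible, expect similar border death in both groups. The mechanism is unknown and may be a growth difference, so don't take lower male coverage to mean stronger competition.

In the existing images, compare clone number and size. Similar numbers of larger clones favour a survival or growth difference. If you know which discs came from the same larva, check that the pairs agree, as they should for sex or another genetic cause.

If nothing tracks with the split, remake the cross from verified stocks. Meanwhile, plot individual discs, because the pooled mean of about 17% describes neither group.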